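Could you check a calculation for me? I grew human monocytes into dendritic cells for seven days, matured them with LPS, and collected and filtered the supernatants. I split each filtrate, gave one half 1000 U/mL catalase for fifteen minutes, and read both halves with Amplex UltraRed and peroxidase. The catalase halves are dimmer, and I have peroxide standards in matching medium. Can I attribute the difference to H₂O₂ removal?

Yes, you can. Catalase becomes harder to interpret when living cells spend days with it, because they may adapt and increase their intracellular oxidants. Yours went into filtered supernatant after harvest, so there were no cells to respond. Subtract each catalase-treated reading from its untreated partner, divide by the slope of your standard curve, and correct for any dilution. Provided the readings fall within the linear range, report the result for each donor as catalase-sensitive H₂O₂ in the supernatant at the time of assay.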